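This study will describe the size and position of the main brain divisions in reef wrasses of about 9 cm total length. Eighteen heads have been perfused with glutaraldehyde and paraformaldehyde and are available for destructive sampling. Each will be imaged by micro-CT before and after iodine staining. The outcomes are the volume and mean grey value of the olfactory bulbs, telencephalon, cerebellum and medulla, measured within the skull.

Both lenses will be extracted between baseline imaging and staining. Otherwise their heavy iodine uptake would cause beam hardening, which can depress nearby brain values in a way that calibration cannot undo. Each will be freed from its ligament and muscle through a small limbal incision and withdrawn gently, leaving the eye cup in position and the cranium unopened.

Heads will be stirred at room temperature in 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v), exchanged daily, provisionally for four days. Pilot scans at each exchange will be registered to baseline and expressed as HU = 1000 × (g − g_water)/(g_water − g_air), where g is grey value. Staining will end when the last region shows distinct margins, high contrast and a declining interquartile range.

Because evidence on the lens artefact is preliminary, every scan will be screened for orbital streaking before segmentation. Volumes will be accompanied by percentage width loss for each region. Differences in grey value will not be attributed solely to tissue composition.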